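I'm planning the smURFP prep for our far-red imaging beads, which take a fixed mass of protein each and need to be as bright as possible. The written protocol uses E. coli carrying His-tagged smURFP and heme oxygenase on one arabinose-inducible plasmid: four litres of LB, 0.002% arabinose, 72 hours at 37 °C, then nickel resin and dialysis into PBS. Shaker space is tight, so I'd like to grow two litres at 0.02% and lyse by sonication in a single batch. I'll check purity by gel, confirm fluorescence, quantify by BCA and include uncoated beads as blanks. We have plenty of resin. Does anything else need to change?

The proposed culture differs from the written one in volume, lysis and inducer concentration. Halving the volume mainly reduces the amount recovered, provided the flasks are filled to a similar depth. Sonicating one batch can warm the lysate, but smURFP is a stable protein and ordinary pulsing on ice is adequate. Resin is plentiful, so binding capacity is no constraint.

The tenfold increase in arabinose, however, could change the product itself. smURFP becomes fluorescent only after attaching biliverdin, which heme oxygenase must make from the cell's heme. Stronger induction can raise polypeptide production without a matching rise in heme synthesis. Having the oxygenase on the same plasmid does not remove this risk, because extra enzyme cannot compensate for scarce substrate. Weak induction over 72 hours gives chromophore supply and attachment time to keep pace, whereas 0.02% may well produce more protein with a larger share of empty sites. Once the protein is purified away from biliverdin, those sites stay empty.

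The planned checks would barely register that difference. Empty and loaded protein both bind nickel, run at essentially the same position on a gel and count alike in the BCA assay. A partly loaded preparation still fluoresces, and uncoated beads establish only the background. The coated beads would register it fully, since each takes a fixed mass and every empty molecule displaces a potentially fluorescent one. If occupancy fell by half, brightness would fall by roughly half, however good the yield.

Loading with purchased biliverdin might recover some signal, but it adds a reagent, an incubation and a cleanup with no assurance of matching the original material. A smaller harvest at the established induction level costs only bead numbers, and brightness is the stated priority.

Grow the two litres, but keep the arabinose at 0.002% for the full 72 hours, then sonicate in one batch and purify as planned. Expect about half the usual protein, and size the bead batch accordingly.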